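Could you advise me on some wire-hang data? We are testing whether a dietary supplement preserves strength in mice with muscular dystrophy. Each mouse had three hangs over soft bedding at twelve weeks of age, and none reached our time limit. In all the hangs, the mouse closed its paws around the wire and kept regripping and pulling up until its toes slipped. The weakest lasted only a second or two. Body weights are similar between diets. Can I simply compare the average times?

Yes, you can. Very short hangs would be ambiguous if some mice had jumped or simply let go, because counting unwillingness as weakness adds noise and can hide a difference. You would then need to record attempts separately from times. Your mice all fought to hold on, so even the briefest hangs measure what they could do. Keep them all, since removing them would flatter the weaker group. Average the three hangs per mouse, plot those values, and compare diets with Welch's t-test, logging the means if they are strongly skewed. Report the effect with its confidence interval.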